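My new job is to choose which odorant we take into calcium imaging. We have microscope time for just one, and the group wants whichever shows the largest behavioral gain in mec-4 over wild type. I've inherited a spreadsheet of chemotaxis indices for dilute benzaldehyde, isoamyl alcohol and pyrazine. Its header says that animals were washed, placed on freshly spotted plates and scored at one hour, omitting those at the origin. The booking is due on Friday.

I can't rank gains from these numbers. Washing leaves mec-4 clumped for around a quarter of that hour, which could hide the very enhancement we want to image. Omitting origin animals doesn't help, because those that left still started late. The size of this bias is unmeasured, so I need a rerun.

Both genotypes will get 15 minutes to disperse on plain plates. After checking them, I'll add odorant and solvent, wait 5 minutes, and add azide. At 135 minutes I'll compute (odor − control) / (odor + control) using trapped animals alone. Those indices will decide the booking.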